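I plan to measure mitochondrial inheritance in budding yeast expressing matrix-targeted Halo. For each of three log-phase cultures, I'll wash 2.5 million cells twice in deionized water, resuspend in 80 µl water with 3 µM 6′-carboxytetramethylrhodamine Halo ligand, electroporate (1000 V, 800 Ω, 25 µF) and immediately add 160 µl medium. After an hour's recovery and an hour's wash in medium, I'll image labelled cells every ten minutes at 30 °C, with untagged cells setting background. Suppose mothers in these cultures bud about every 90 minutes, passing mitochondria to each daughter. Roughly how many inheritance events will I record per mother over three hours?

Each budding cycle delivers mitochondria to one daughter, so the count depends on how many cycles fit into the recording.

Could the pulse slow those cycles? Electroporation kills some cells and briefly stalls others, but survivors reseal their membranes within minutes. These cells receive medium immediately and have two hours, more than a normal cycle, to recover before imaging. Dead cells will not bud and are easily recognised. Losing a whole event on average would require the survivors' cycle to double, whereas even a lingering delay of ten minutes per cycle would still give 1.8 events. The 90-minute figure is therefore a reasonable one to use.

The covalent label will be shared with daughters but should remain visible over two divisions, and ten-minute intervals provide about nine frames per cycle to see mitochondria appear in the bud. Mothers start at different stages, so some transfers will straddle the beginning or end of the recording. Dividing 180 minutes by 90 gives about two inheritance events per mother.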